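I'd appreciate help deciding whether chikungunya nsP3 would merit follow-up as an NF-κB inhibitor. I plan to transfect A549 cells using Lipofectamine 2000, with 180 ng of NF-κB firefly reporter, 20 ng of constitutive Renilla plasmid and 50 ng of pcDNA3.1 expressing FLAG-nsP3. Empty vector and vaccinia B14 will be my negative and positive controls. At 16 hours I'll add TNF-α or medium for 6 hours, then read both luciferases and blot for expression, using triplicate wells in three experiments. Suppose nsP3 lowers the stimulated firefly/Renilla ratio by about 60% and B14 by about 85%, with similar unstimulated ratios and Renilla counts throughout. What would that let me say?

My first question is whether making a foreign protein could burden the cells enough to lower the reporter, since empty vector imposes no comparable load. To explain this result, that burden would have to remove more than half of the stimulated firefly signal while sparing both Renilla and basal firefly. General competition for transcription or translation, or loss of viable cells, should show up in those readings too. An induced reporter can be somewhat more sensitive than a constitutive one, but 50 ng of expression plasmid is a modest share of the transfection, and a selective 60% fall is much more than I would expect from load alone.

I also wonder whether the ratio could mislead through its denominator, because viral proteins and TNF-α can affect supposedly constitutive promoters. Renilla would have to rise about 2.5-fold to produce this decrease by itself. The counts are similar throughout, so the change lies in firefly. The unchanged unstimulated ratios also argue against direct interference with firefly luciferase and show that the inducible response is what has fallen. B14, which inhibits IKKβ, confirms that the assay detects pathway inhibition as intended.

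With expression confirmed on the blot, I would say that nsP3 inhibits TNF-α-induced NF-κB reporter activity by about 60% in transfected A549 cells, and that it merits follow-up. I would not rank its intrinsic potency against B14 from 60% versus 85%, since their expression levels may differ, and the result does not yet identify the step affected or establish a role during infection. My next experiments would be an nsP3 dose series with an unrelated protein alongside, measurement of endogenous targets such as CXCL8 and NFKBIA, and a look at IκBα degradation and p65 nuclear entry to locate the block.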